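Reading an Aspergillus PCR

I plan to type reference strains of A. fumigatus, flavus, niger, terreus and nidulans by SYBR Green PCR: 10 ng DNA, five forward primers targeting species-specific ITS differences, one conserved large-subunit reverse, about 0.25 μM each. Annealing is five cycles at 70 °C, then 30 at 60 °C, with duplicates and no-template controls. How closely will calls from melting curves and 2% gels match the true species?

I'll start with the amounts, taking this as one multiplex reaction per strain. Ten nanograms of a roughly 30 to 35 Mb genome is about 300,000 genomes, or around ten million ribosomal repeats. A 20 μL reaction holds about three trillion molecules of each primer. The correct product should therefore approach its plateau in roughly 20 cycles, or a little later if the 70 °C cycles are inefficient. Thirty-five cycles is ample.

Could a forward primer use the wrong species in those spare cycles? The ribosomal genes are conserved, but the ITS regions differ substantially among these five species, which belong to different sections of the genus. A primer with several mismatches, especially near its 3′ end, should initiate orders of magnitude less often than the matched one. Even at one event per hundred, its product starts far behind, and the stringent opening cycles favour the correct product further. Both then compete for the same reverse primer and polymerase, so they stall together. To change a call, mispriming would have to approach the matched rate, which seems unlikely. Separate tubes would lose that competition, and I would then disregard products arising many cycles late.

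I also wonder whether the products can be told apart. Related, GC-rich amplicons can melt within a degree of each other, but a 2% gel separates products differing by roughly 20 to 30 base pairs at these sizes. The two readouts complement each other, and the predicted sizes will show whether any pair is close. Primer dimers should be shorter and melt lower.

I expect the calls to match the true species for all or nearly all of these reference strains, each giving one dominant band and a reproducible melting profile, with the gel settling close peaks. That agreement would not extend to distinguishing near relatives, such as A. flavus from A. oryzae.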